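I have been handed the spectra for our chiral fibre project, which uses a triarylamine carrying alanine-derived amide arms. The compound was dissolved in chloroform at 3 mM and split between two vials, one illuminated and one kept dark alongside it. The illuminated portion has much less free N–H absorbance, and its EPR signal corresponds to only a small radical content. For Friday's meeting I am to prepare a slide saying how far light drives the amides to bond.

I am tempted to dismiss so few radicals, but they can perturb several times their number of molecules, seemingly by forming mixed-valence aggregates. That drains free N–H intensity too, and simple subtraction will not undo it.

I will take one minus the ratio of measured to fully dissociated N–H area, and put "at most" before the illuminated figure. Anything near 3200 or 1566 cm⁻¹ goes under oxidation. Unless 3290 and 1655 cm⁻¹ exceed the dark vial and scattering backs them up, my slide will say that no increase is established.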